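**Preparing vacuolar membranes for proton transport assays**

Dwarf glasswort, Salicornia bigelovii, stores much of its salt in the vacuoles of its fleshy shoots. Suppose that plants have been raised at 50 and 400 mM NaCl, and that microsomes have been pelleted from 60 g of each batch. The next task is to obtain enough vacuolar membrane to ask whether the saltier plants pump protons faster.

Locate the tonoplast before choosing sucrose steps. In these shoots its estimated density is 1.11–1.13 g/mL, so the traditional 22% layer (1.09 g/mL) would let most of it through. For each treatment, centrifuge microsomes on a continuous 20–45% (w/w) gradient at 100,000 × g and 4°C for about 14 hours. Measure twelve fractions with a refractometer and probe them for V-ATPase, alongside plasma membrane and thylakoid markers. Pool the V-ATPase peak, or bracket it with two steps. Pumping by these denser fractions is untested, so confirm bafilomycin-sensitive fluorescence quenching that ammonium reverses.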